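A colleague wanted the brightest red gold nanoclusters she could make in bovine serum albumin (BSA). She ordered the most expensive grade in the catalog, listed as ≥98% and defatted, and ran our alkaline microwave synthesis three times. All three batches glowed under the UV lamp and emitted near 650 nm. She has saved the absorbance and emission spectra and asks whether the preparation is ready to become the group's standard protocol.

The purity is right, and it matters most, since a 96% grade would be considerably dimmer. Defatting, however, costs her some light. Bound fatty acids modestly raise the quantum yield, perhaps by making the clusters' surroundings more rigid or less polar, although that is unproven. Defatted albumin unfolds more readily, but this hardly helps when alkali and heat unfold both forms to a similar extent.

For use as supplied, the protocol should specify ≥98% BSA that has not been defatted. Her present bottle can do better still, because six equivalents of palmitic acid should raise its yield by about a quarter. I recommend these steps.

1. Calculate the palmitic acid mass as 6 × BSA mass × 256/66,400. For 40 mg of BSA, use 62 µL of a 15 mg/mL ethanol stock.
2. Mix 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds. Add 0.2 mL of 1 M NaOH and stir for another 90 seconds.
3. Microwave at 150 W for 10 seconds, rest for 20 minutes, and add the palmitic acid. Adding it to the protein beforehand also works.
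4. Confirm the dose by dividing a fresh, unsupplemented batch into portions with 0, 1, 2 and 6 equivalents, all containing equal ethanol.
5. Compare them at the same age. Undialyzed clusters at 4 °C peak around day four and fade by half in about a month, or sooner in defatted BSA.
6. Excite dilute samples at 280 nm and integrate the 650 nm band, excluding protein fluorescence. Use QY = QYr × (I/Ir) × (Ar/A) × (n/nr)², where I is integrated emission, A is absorbance, n is refractive index, and r marks the tryptophan reference (QY 0.12).

The evidence covers only one supplier, recipe and fatty acid, so she should finish the dose check before circulating the protocol.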